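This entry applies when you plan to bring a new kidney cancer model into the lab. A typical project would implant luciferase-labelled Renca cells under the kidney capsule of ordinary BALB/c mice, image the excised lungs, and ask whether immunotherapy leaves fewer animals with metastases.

1. Confirm that the cells glow, then image and section lungs from about ten untreated mice. Imaging misses microscopic lung metastases from intramuscular A673 sarcoma in BALB/c nudes, and similar misses with Renca could mask a benefit.
2. Examine stained sections from all ten, including dark lungs. Labs' results differ, so your model needs its own comparison.
3. If the readouts match, with several positives, use imaging. Spot-check dark lungs, including treated ones, because therapy could shrink lesions.
4. If dark lungs contain tumor, light undercounts affected mice, so score the study on sections.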